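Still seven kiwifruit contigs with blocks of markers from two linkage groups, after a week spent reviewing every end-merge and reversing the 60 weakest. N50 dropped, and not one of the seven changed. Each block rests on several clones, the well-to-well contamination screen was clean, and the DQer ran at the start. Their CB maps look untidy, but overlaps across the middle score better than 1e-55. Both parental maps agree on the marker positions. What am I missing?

The false joins were probably made in the initial build, which is why reversing end-merges changed nothing. The DQer only retries Q-rich contigs at stricter cutoffs, so joins with strong band sharing can survive it, Qs and all, and often hold even at 1e-60. A chimeric BAC, mixed fingerprint or repeat really does share bands with both regions, so excellent overlap scores are expected. A well-to-well screen can miss both chimeras and two colonies picked into one well. Several clones per block and two agreeing parental maps make marker error unlikely.

The untidy CB maps are a clue. Rank all your contigs by Qs divided by total clones. About 20% or more is reason to inspect one, even without a marker conflict. This doesn't hold in every map, so see where your seven rank, check some low-Q contigs too, and let markers and BAC ends decide any split.

Take the clearest of the seven and look at coverage between the marker blocks. Does every connection pass through just one or two clones? Compare their band counts with the library median, since mixed fingerprints often approach double, although chimeras can look normal. Then, in a copy of the project, remove them and rebuild that contig at the original cutoff. If it falls into two tidy CB maps, each with one linkage group, you have your answer and can repeat this for the other six. To learn which fault it was, streak the clone and fingerprint about six colonies. A mixture separates into different patterns, while a chimera keeps the combined one.

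If the junction is instead a deep stack of clones sharing a subset of bands, suspect a repeat or recent duplication, set those clones aside and split there. If coverage is even and no small set of clones holds it together, check whether one block's markers were anchored to paralogous BACs, which is plausible given kiwifruit's genome duplications. Aligning ten or so repeat-masked BAC ends from each side to a reference will settle that. Two chromosomes, each supported by at least two clones, indicate a false join, while one continuous region means the marker assignments need correcting.

For any that remain unresolved, split by hand between the blocks and leave the ambiguous clones as singletons. Keep the bridging clones out of later merges, then restore whichever of the 60 merges met your criteria and agree with the genetic map. That should recover much of your N50.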